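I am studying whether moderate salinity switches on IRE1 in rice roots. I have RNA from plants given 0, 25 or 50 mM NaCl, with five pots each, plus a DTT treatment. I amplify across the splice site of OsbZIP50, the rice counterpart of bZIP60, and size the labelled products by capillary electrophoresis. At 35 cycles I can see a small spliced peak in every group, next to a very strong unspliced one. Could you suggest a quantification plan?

Your most important missing sample is rice genomic DNA. In Arabidopsis, PCR over the bZIP60 double hairpin can make a small product at the spliced position without any spliced template. Its correct size and reproducibility make it convincing, and empty negative controls cannot reveal it. Whether rice does this needs checking, because it could explain all your faint peaks.

1. Confirm that your primers give the same unspliced product from genomic DNA. Prepare replicates containing about as much unspliced target as your cDNA reactions. Use the same primers, polymerase and cycle program, and inject them in the same run as the roots. Add cDNA from IRE1-deficient material if you can obtain it, since that also captures reverse transcription artifacts.

2. Amplify a series of template dilutions and see whether both peak areas track input. At 35 cycles, the abundant form may have saturated, which would exaggerate percent splicing.

3. If no conditions keep both linear, transcribe spliced RNA in vitro and make standards, initially spanning roughly 1 to 1,000 copies. Process them as you do root RNA and fit peak area to copy number over the linear portion. Report N × D / m − B copies per microgram. N is read from the curve, D is the cDNA dilution factor, m is the RNA input in micrograms, and B is the genomic signal converted to the same scale.

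4. If both are linear, you can use percentages. Divide the spliced molar signal by the sum of both forms to get f for roots and b for genomic DNA, then calculate 100 × (f − b) / (1 − b). Split any third, slower peak equally between the forms, as it is probably heteroduplex.

5. Place the detection limit at the background mean plus three standard deviations. Check that the DTT roots are well above it and any IRE1-deficient control corrects to around zero.

Compare salt doses only after correction. Describe groups below the limit as having no splicing detected above background, which leaves weaker activity possible.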